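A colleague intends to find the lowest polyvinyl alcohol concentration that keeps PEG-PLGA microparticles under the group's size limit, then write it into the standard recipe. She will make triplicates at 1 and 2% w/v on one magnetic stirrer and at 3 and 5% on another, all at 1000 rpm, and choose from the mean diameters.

Matching the rpm is the normal precaution, but it doesn't ensure matching particles. The stirrer alone can shift mean diameter by about a third, which she would credit to polyvinyl alcohol, and her triplicates wouldn't reveal it. Only one pair of models is known to differ this way, so hers might agree. To rely on that, she needs three reference batches on each, with gap and scatter both too small to affect her choice. Without that check, she should run all four concentrations on the stirrer the final recipe will use.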